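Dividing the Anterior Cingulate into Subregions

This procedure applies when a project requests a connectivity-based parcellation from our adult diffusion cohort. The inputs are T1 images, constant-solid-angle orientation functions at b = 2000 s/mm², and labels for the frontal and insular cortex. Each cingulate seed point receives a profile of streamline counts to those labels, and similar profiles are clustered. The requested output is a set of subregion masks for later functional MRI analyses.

1. Inspect ordinary tracking before clustering. Anterior–posterior bundles can divert streamlines bound for the insula and ventrolateral prefrontal cortex, erasing features that might distinguish subregions. If both routes appear reliably, go to step 6.
2. If they are scarce and front-to-back orientations dominate, mask the deep frontal crossing. Exclude the gray–white boundary, where alignment is poor.
3. Align voxels and orientations across participants, and sample a few hundred shared directions, so that amplitudes are comparable.
4. Within the mask in native space, replace each amplitude F(v,d) with F(v,d) / SD(v,d), using the across-participant standard deviation for that voxel and direction. This is the essential step, because it strengthens weak, consistent orientations.
5. Retrack with unchanged settings. Check for tracer-compatible routes and mainly insular and ventrolateral gains, because uniform increases suggest flattening.
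6. Cluster the probabilistic profiles. If you reweighted, report parcellations from both versions, since the correction lacks human ground truth and is untested with multi-tissue deconvolution.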